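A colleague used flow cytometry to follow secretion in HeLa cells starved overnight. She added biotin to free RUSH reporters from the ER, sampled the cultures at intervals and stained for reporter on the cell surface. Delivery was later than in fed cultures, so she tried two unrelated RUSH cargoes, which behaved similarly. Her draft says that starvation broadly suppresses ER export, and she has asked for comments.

The draft overreaches. Every cargo needed biotin uptake and unhooking, so slower release could explain their agreement. Surface staining also includes transport beyond the Golgi. She should image Golgi arrival for both RUSH and an aggregating FKBP cargo released by its synthetic ligand, then measure how quickly endogenously tagged ERGIC-53, which needs no trigger, accumulates in new peripheral puncta. Both added readouts can be normal after long starvation despite a persistent RUSH delay. She can keep "broadly" only if all three slow. Otherwise, she should name the affected cargoes and assay.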